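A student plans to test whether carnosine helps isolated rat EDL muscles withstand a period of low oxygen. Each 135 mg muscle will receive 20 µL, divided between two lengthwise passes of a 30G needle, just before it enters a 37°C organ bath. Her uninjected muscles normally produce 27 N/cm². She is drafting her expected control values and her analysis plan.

**Question 1. What maximal force should she expect after saline injection?**

She should expect about 0.7 × 27, or 19 N/cm². The needle's cross-section suggests a loss of only a few percent, but the passes themselves cost roughly 30%, possibly because each track crosses many oblique fibers. That much saline adds no detectable loss. The factor has limited support, so she should replace it with her pilot value.

**Question 2. How can she separate the causes of weakness?**

She should run untreated, needle-only, saline and carnosine groups, with matched timing and identical passes wherever a needle is used. Comparing each group with the preceding one gives the puncture, fluid and carnosine effects. She should stimulate at 100–200 Hz, because damaged muscles can twitch normally.

**Question 3. How should she report protection?**

She should divide force after hypoxia by each muscle's post-injection baseline and compare carnosine with saline. She should also give absolute specific force, since a muscle can retain a larger fraction yet finish weaker than one never injected.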